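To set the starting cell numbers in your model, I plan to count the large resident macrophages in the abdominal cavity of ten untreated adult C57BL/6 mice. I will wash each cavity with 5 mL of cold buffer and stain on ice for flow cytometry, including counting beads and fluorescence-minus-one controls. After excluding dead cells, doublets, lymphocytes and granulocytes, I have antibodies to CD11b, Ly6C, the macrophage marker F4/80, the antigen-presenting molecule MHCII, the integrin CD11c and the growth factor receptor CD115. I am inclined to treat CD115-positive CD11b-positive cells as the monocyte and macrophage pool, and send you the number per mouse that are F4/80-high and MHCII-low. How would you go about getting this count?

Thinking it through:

Large resident peritoneal macrophages are CD11b-high, CD115-positive, F4/80-high and MHCII-low, so the proposed gate fits the population I need. My first question is whether CD115 could lose some of them, because the receptor is shed or internalized when cells are warmed or activated. These mice are untreated, however, and the cells stay cold from lavage through staining, which slows both processes. There is also no enzymatic digestion. A modest dimming would leave most cells above the boundary set by the fluorescence-minus-one control.

Next I wonder what else could enter the gate. Some CD11c-positive, dendritic-like cells express CD115, and small macrophages and monocytes certainly do. That would matter for counting the minor MHCII-high population, but these cells have low or intermediate F4/80 and are outnumbered roughly ten to one by the large macrophages. Even if a tenth of them slipped through, the count would rise by only about 1%. B1 cells carry CD11b and eosinophils carry some F4/80, but both are excluded earlier, and any stragglers would also have to pass the CD115 gate.

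Then there is recovery, since no wash retrieves everything. Beads give the concentration in the sample, and ordinary scaling to the 5 mL instilled accounts for fluid left behind. At steady state these macrophages mostly float free, and the clumping and adhesion that remove them from lavage fluid accompany inflammation. A residual loss of 10% would lower my starting number by 10%, which is smaller than the usual spread between animals. If that spread is about 30%, ten mice give a standard error near 10%, which is adequate for an initial condition.

I am confident that the plan will give a suitable count, so go ahead as proposed. Gate the CD115-positive, CD11b-positive pool after your exclusions, take the F4/80-high, MHCII-low cells, convert to cells per cavity with the beads, and send me the ten values.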